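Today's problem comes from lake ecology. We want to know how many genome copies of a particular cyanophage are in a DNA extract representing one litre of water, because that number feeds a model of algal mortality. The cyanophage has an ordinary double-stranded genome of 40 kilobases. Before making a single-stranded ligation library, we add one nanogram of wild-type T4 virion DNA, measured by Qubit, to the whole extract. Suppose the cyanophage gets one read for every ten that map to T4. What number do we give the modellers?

You will be tempted to say that a tenth of the reads means a tenth of a nanogram. But everything hangs on how much T4 really went in. Its cytosines are hydroxymethylated and glucosylated, and Qubit appears to underestimate that sort of DNA about threefold. Ligation brings it through fairly well, so our standard collects around three times the reads its label would suggest. Anything we scale against it comes out about three times too low.

Let's do it properly. First, take the T4 stock and some unmodified DNA, such as T7, and purify them thoroughly, since RNA and loose nucleotides add to absorbance.

Second, measure both by absorbance and by Qubit, and work out each absorbance-to-Qubit ratio.

Third, divide T4's ratio by the unmodified ratio. Call that k, and use three if the stock is gone.

Fourth, and this is what moves the answer, multiply the nominal spike by k. Our one nanogram becomes three. Had we dosed by absorbance, we would leave it alone.

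Fifth, multiply by the ratio of target reads to T4 reads. That gives 0.3 nanograms of cyanophage DNA.

Sixth, convert to copies. Divide the mass in grams by 40,000 base pairs times 650 grams per mole, and multiply by Avogadro's number. You get about seven million copies in the extract from that litre, where the shortcut gives a little over two million.

Finally, tell the modellers that this is approximate. The dye explanation is inferred from sparse evidence, and absorbance has its own errors. T4 may also suffer some library penalty, perhaps twofold, which would make our corrected count too high. You can check by spiking an unmodified standard alongside it. And never carry this arithmetic over to multiple displacement amplification. There T4 is almost entirely lost, and your lake would seem to hold vastly more phage than it does.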